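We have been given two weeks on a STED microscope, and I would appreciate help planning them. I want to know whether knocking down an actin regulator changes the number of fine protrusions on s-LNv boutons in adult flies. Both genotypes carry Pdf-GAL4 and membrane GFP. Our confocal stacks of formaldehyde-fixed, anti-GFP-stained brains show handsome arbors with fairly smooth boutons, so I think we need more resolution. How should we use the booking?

Change the preparation before spending that time. Living s-LNv boutons carry many thin filopodia that disappear on fixation, even while the arbor keeps its shape. STED cannot resolve a structure that is gone, and the loss could hide your phenotype.

1. Match reporter copy number and temperature between genotypes, since membrane reporters and temperature may both affect remodelling.
2. Dissect single brains in physiological saline without tugging the dorsal surface. Alternate genotypes within one narrow circadian window.
3. Attach each unfixed brain to poly-lysine-coated glass in saline, posterior side towards the lens, with spacers under any coverslip.
4. Collect fast, low-power confocal stacks of native GFP with a water-immersion objective. Aim to finish within about 15 minutes of dissection, and check that window in a pilot for beading, swelling or drifting counts.
5. Count filopodia blind, per bouton and per terminal, with each brain as one replicate.

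If you still want fixed STED samples, first image the same terminals before and after fixation in both genotypes. Dividing the fixed count by the live count tells you how much your protocol retains.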